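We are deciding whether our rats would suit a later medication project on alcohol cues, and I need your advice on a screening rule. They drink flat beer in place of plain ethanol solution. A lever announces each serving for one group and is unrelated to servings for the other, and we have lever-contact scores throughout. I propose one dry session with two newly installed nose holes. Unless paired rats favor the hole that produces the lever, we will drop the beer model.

You could wrongly discard a usable model. Ethanol cues may reveal reinforcement only in some sessions after the first, and only in sign-trackers, your frequent lever contacters. Decide after about four daily dry sessions, comparing active-minus-inactive pokes between groups and between sign-trackers and their paired companions.

Briefly familiarizing rats with the holes is no dependable shortcut, and exploration has not been shown to cause the lag. Only one laboratory's ethanol findings underlie this advice. Food cues elsewhere commonly need just one session, with no habituation described, so track which course beer follows before scheduling medication tests.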